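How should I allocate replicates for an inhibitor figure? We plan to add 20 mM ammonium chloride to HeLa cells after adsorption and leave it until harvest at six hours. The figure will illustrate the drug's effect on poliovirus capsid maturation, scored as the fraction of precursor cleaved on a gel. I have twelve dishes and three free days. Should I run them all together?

Best answer: Spread them over the three days, after checking one thing. Your drug arrives hours before the step you measure, and a long-standing challenge can do much less than a fresh one. In another picornavirus, ammonium chloride present throughout leaves final yield normal, although a first dose during exponential growth cuts it sharply. Normal yield therefore can't show that acidification is dispensable.

That trap requires an effect that the continuous schedule hides. You are illustrating poliovirus's maturation defect, which this schedule is known to reveal, so keep your design.

Run two treated and two control dishes each day, with matched medium changes and a common harvest. Put each day's samples on one gel, average the duplicates, and analyse the three days as paired, independent replicates.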